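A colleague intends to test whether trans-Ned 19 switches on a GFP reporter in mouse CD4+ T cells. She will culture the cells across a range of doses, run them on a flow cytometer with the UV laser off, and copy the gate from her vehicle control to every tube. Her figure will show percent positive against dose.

Trans-Ned 19 makes mouse CD4+ T cells brighter in the GFP channel even without UV excitation. Negative cells carried past a vehicle gate count as positive, so her figure could show induction where there is none.

She should first give reporter-free cells vehicle or her highest dose, process them like her samples, and apply the vehicle gate to both. If they match, her plan stands. If the treated cells shift or cross more often, a sensible course is to gate each dose on reporter-free cells given that same dose.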